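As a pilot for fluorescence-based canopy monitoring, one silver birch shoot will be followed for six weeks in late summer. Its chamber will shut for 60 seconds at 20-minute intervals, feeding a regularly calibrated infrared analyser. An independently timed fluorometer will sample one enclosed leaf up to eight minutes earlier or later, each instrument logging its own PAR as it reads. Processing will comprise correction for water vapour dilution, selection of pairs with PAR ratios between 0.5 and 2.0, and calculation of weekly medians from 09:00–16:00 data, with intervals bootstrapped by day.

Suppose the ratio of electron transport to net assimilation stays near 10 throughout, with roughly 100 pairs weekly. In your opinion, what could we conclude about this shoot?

The electron transport estimate begins with light reaching one leaf, up to eight minutes apart from the gas measurement. Under broken cloud, an accepted pair could therefore have a ratio that is wrong by as much as twofold, though by less near light saturation. To shift a weekly median, however, mismatches must favour one direction. Clouds arrive about as often as they leave, and the sun's movement changes light little in eight minutes between 09:00 and 16:00. With roughly 100 pairs, the likely effect is scatter and a few percent of uncertainty in the median, which the bootstrap captures.

Next, only part of that light is absorbed and delivered to photosystem II. These fractions are normally assumed, and one leaf stands in for a partly self-shaded shoot. This could appreciably bias the absolute ratio, but mostly by a constant factor in mature, green foliage. Concealing a real trend would require an opposing drift of similar size and timing, which is unlikely.

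The electrons then support carboxylation, photorespiration and smaller sinks, while respiration returns some fixed carbon to the air. The analyser sees the net drawdown, with water dilution corrected and drift controlled by calibration. Ten electrons per net CO₂, against a minimum of about four, is plausible for a C3 shoot in daylight. The excess cannot be assigned to any particular sink from these data.

The supported conclusion is that leaf electron transport and shoot net assimilation kept a stable proportion, within the bootstrap intervals, at the weekly daytime scale over these six weeks. Fluorescence with an empirical factor near 10 was thus a reasonable proxy for this shoot's typical daytime assimilation, although both rates could have risen or fallen together. That is an encouraging pilot result, which does not yet establish the same factor within a day, in other seasons or across a canopy.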